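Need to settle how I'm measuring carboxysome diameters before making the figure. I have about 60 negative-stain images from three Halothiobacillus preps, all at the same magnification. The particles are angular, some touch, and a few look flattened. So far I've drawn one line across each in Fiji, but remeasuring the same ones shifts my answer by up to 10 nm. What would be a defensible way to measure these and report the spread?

Outline each particle and report its equivalent circular diameter, calculated as 2 × √(area/π). A single line across an angular particle depends on the direction you choose, which probably explains much of your 10 nm shift.

In Fiji, set the scale, trace the outer shell edge with the polygon tool and save each outline in the ROI Manager. Record area and Feret diameters, since maximum Feret is useful for comparison with papers quoting the longest dimension. Thresholding is quicker, but only dependable with even staining.

Fix your exclusion rules first. Keep touching particles only when the whole boundary is visible, exclude broken, clearly collapsed or edge-clipped ones, and report how many you dropped. Aim for at least 100 per prep, taking every eligible particle in randomly chosen images with filenames masked. Retrace 30 on another day and report the typical difference as your repeatability.

For the figure, plot all particles coloured by prep, with the three prep means overlaid. Give the particle SD (or interquartile range if skewed) for size variation, and separately the mean and SD of the prep means for reproducibility, using n = 3 for any statistics. Call the measurement projected diameter in negative stain, because drying and flattening mean it can differ from cryo-EM values.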